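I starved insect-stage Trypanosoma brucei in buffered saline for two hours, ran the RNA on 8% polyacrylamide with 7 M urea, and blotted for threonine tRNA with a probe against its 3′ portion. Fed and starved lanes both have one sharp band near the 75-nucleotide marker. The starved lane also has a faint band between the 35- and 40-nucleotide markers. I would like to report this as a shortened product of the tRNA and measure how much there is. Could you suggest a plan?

Bands like these arise when a tRNA is cut near its anticodon and the probe detects both the uncut molecule and its 3′ half.

Band order can mislead when two species are almost the same length. On this kind of gel, threonine tRNA from starved T. brucei that lacks its three-nucleotide CCA tail runs slightly above the intact form, possibly because of folding that survives the urea. A close doublet therefore has to be assigned by testing the 3′ ends.

Your extra band runs at about half the size of the tRNA, far beyond that small shift, and where the 3′ half of about 37 nucleotides is expected. Read it by size as usual.

1. Take an exposure in which neither band is saturated.
2. Box each band and subtract the local background.
3. Divide the fragment signal by the sum of the fragment and full-size signals.
4. Repeat with independent cultures, keeping transfer and hybridization conditions constant.

Report the result as the 3′ half's share of the probe signal, since small fragments may be retained and detected with different efficiency.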